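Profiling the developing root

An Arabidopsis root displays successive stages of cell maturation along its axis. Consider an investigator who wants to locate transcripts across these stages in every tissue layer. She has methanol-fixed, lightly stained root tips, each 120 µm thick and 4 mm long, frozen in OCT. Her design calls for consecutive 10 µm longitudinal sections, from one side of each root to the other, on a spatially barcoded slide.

Success depends chiefly on whether the root itself lies in the cutting plane. Roots can freeze slanted or arched, and neither adjusting the block face nor topping it with OCT straightens them. For diameter d, length L, slope θ and section thickness t, approximately (d − L tan θ)/t sections span the specimen. Here that means twelve when level and five at one degree.

The remedy is to transfer the root onto a surface the knife has already made. Plane a layer of blank OCT on the chuck, clamp the head angle, and mark the chuck's orientation. Excavate the root while cold, removing adhering medium. Rest it on the layer with no gaps beneath, allowing only enough softening to relax any arch. Cover it with chilled OCT and freeze promptly, keeping the foundation solid. With the head retracted, restore the marked orientation, equilibrate, and begin cutting. Both ends should emerge within a few sections.

Support for this technique is slight and comes from fixed worms. Check RNA integrity in transferred and untransferred spare roots before adopting it.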